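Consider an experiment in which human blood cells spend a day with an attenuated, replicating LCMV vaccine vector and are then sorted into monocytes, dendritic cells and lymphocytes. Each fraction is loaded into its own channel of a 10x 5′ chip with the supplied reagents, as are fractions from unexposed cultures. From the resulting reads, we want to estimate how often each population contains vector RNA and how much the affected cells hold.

Oligo-dT in the 5′ kit copies arenavirus RNA into cDNA even though that RNA has no poly(A) tail. Internal priming may be responsible, but the mechanism is unsettled.

A molecule becomes a count only if it is captured, sequenced and assigned to a gene. For a cell holding m vector molecules, the expected count is therefore m × c × s × a, where c, s and a are the successive probabilities of those steps.

Reasoning from the missing tail sets c to zero and prescribes new primers. In reality c is large enough to reveal vector in around a third of monocytes. The zero factor is a, because a human reference offers no viral genes. It follows that we should add the NP, GP, L, Z and transgene coding sequences as genes and realign every channel.

For each donor and population, frequency is then the number of cells with any vector count divided by all cells. Load is depth-normalized NP among those positives.

Ambient RNA adds a background term that unexposed cultures cannot reveal, so we inspect each exposed channel's empty droplets and raise the threshold if needed. Since c is unknown, a zero count does not prove that m is zero.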